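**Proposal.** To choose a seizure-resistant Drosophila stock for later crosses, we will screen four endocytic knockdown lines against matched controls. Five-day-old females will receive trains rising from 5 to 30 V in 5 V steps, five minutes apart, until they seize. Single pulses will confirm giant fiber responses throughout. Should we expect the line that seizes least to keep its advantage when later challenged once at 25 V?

**Review.** The obvious worry is that dead preparations will pass as resistant, but your giant fiber checks cover that. My concern is that you select under accumulating exposure and predict the response to a first one. Effects often wane as exposure continues. Yeast given fluconazole with cyclosporin A decline for a day yet regrow by the third, for unknown reasons, so early and late rankings of treatments disagree.

Your screen could likewise favour whichever line is most dampened by the opening steps, and that stock might seize readily at 25 V.

Subthreshold trains can apparently protect flies despite five-minute rests, some genotypes more than others, so finishing the ladder without seizing doesn't establish a high threshold. Please randomise every line and control between your ladder and one of 20, 25 and 30 V, checking that 20 V comfortably exceeds typical thresholds. Compare fractions seizing, and choose a line that resists under both schedules.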